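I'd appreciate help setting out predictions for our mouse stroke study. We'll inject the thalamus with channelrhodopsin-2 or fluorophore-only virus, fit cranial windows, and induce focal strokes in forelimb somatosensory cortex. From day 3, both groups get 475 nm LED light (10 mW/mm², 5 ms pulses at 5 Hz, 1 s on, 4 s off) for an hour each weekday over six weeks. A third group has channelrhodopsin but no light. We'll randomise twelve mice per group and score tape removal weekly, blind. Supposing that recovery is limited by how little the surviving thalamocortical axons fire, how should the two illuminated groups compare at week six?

Channelrhodopsin made in thalamic neurons travels into their cortical axons, so light through the window can drive surviving superficial branches without reaching the thalamus. Your irradiance and 5 ms pulses suit this, and 5 Hz is easy to follow. Could the light itself affect recovery? It is on for only 0.5% of each session, averaging 0.05 mW/mm², so heating should be negligible, and both illuminated groups receive it. If low firing limits recovery, only the opsin group has that limit eased. At week six, the illuminated channelrhodopsin mice should therefore notice and remove tape from the affected forepaw faster than the fluorophore-only mice, which should resemble the no-light group.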